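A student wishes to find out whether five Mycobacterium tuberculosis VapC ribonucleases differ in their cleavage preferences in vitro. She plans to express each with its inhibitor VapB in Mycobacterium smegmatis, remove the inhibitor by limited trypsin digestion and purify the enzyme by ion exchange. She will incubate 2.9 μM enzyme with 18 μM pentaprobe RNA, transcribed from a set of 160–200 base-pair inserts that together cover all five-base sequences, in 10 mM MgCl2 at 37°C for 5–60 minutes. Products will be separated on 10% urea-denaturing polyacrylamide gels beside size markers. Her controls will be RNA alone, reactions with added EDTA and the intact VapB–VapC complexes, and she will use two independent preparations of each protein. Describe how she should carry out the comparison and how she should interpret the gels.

Pentaprobes were designed to survey short binding motifs, so their use here assumes that an enzyme recognises a short, accessible sequence. Long transcripts fold, and exposed or fragile sites could produce shared bands. To erase real differences, however, folding would have to hide nearly every distinguishing site across the whole set, which is unlikely. Spontaneous magnesium-dependent breakage should be slight within an hour and would appear in the controls.

Some VapCs instead recognise folded tRNA or rRNA loops, which pentaprobes may lack. This limits conclusions about inactive enzymes and natural targets, but leaves observed cleavage differences valid.

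The comparison can therefore proceed as planned. All five enzymes should be run side by side on each pentaprobe, using the same RNA batch and reaction buffer, with samples quenched in formamide and EDTA across the time course. Bands count as VapC products when they appear with both preparations and are absent or strongly suppressed in the RNA-only, EDTA and intact-complex lanes. Early lanes with similar substrate loss should be compared. Different band positions or relative intensities indicate different preferences, whereas the same pattern appearing faster indicates greater activity. Matching patterns across probes support a shared preference on these substrates, although naming the motif requires mapping the cuts.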